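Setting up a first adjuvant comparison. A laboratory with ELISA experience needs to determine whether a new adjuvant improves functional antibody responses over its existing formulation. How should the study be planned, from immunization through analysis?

Build the study around one functional endpoint, such as neutralization, bactericidal activity or receptor blocking, and decide beforehand what improvement matters. Establish that assay first with known positive and negative sera. A blocking ELISA is an easy starting point if it reflects the protective mechanism.

Assuming mice, compare antigen with the new adjuvant, with the existing adjuvant and alone, using one antigen lot, plus a few adjuvant-only controls. Immunize all groups together even if you have stored sera from the existing formulation, since antibody quality may differ between cohorts given the same vaccine. About 10 to 12 animals per main group gives 80% power for a threefold difference if the log10 standard deviation is 0.35. Obtain ethical approval, randomize, spread treatments across cages and code the samples.

Choose a submaximal antigen dose, often 1 to 5 micrograms of protein, because a saturating dose hides adjuvant differences. Inject intramuscularly on days 0 and 21, and bleed before each dose, on day 35 and around day 84 for durability. Record weights and injection-site reactions.

Test individual sera in duplicate dilution series, balancing groups across plates and including a reference pool on each. Prepare enough aliquots of that pool to track assay drift in future studies. Fit four-parameter curves and compare day 35 log titers by Welch's t test, reporting the geometric mean ratio and 95% confidence interval, with the animal as the unit. Measure specific IgG too, since function per unit of specific IgG distinguishes better antibody from more antibody. Confirm a win in an independent experiment.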